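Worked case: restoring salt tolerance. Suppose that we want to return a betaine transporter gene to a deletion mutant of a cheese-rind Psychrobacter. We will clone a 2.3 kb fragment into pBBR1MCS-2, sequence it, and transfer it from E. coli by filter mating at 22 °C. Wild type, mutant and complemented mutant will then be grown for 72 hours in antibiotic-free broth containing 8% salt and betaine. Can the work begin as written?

The design commits the gene to a vehicle before anyone has seen that vehicle persist in the host. Plasmids borrow much of their copying machinery from the cell, so a stated host range records where the partnership has worked. Elsewhere, DNA may arrive efficiently and never be passed on.

Should our mutant be such a host for pBBR1, a perfectly sequenced construct would yield no true transconjugants. Longer matings wouldn't help, and the cloning would have to be repeated.

This can happen with pBBR1MCS-2 in Psychrobacter. Adding a native plasmid's replication region can rescue the vector, so the fault probably lies in replication. Findings vary between laboratories, however, and at least one strain can be complemented with the unmodified vector.

We therefore settle the backbone first. Obtain a native-replicon shuttle such as pPS-BR, and transfer it empty into the mutant by triparental mating, with plain pBBR1MCS-2 alongside if we still hope to use it. Compare transconjugants per recipient. Colonies with only the shuttle implicate replication. If neither gives colonies, check the donors against a known permissive host. Recover intact plasmid from purified transconjugants, and score the fraction that remain resistant after 72 unselected hours. Then clone the transporter into a backbone that has stayed in the cells.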